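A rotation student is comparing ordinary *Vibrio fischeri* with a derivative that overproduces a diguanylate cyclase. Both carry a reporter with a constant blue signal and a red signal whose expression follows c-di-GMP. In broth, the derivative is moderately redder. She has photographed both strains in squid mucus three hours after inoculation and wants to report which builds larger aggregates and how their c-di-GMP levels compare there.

**1. Why might her photographs rank the strains incorrectly?**

The derivative induces the reporter more, so any interference with aggregation may affect it most. Its groups could become small and diffuse, which no threshold adjustment can undo. Even a broth signal less than twice the parent's does not guarantee safety.

**2. Where should her size data come from?**

She should inoculate other squid with each strain labeled only by constitutive GFP, keeping dose and timing unchanged. Those groups deserve most of her animals and provide every area and count, including zeros.

**3. When may she believe the reporter?**

She may believe it once that particular strain's aggregates match its GFP version in area, number and compactness. She should examine the derivative first. For a match, she outlines in blue and calculates (red − background)/(blue − background). For a mismatch, she uses constitutive mCherry to find the outlier and reports no reliable host value. The effect is sparsely documented and its mechanism unproven, so a mismatch cannot itself establish high c-di-GMP.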